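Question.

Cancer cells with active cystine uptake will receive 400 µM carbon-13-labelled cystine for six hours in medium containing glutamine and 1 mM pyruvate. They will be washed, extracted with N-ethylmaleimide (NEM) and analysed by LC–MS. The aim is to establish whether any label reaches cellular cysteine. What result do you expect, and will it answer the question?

Model answer. The signal has multiple origins, which would exaggerate the amount attributed to any one. Nitrite similarly overstates early benzene breakdown in dilute cultures, probably because microbes also make it while consuming vitamins. Here NEM captures both free cysteine and cysteine released from a reversible pyruvate adduct, and so can obscure a decline in the free pool.

That matters only if the free pool's size is at issue. Labelled cysteine recovered from the adduct had to be labelled cysteine before it bound, so either origin proves the point.

I expect a clear labelled Cys–NEM peak. Extract with NEM as proposed, correct for natural isotope abundance, and take the remaining label as a yes.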